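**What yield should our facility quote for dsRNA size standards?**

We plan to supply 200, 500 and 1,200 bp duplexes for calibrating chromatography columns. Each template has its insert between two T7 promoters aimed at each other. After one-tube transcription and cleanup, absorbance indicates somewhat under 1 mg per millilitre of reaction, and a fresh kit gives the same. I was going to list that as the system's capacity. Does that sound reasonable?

That figure would blame the kit for a limit that probably comes from your templates. Polymerases moving against each other are thought to interfere, which fresh enzyme would not fix. With promoters facing away from each other, expect something like a three- to sevenfold increase.

For each size, clone two identically oriented copies of the insert. Between them, place two outward-facing T7 promoters separated by about 225 bp. At each outer end, add three terminators, such as T7, rrnB T1 and T7, oriented to stop the arriving polymerase. Check that both repeats remain intact.

Cut only the backbone, then react 250 fmol per 20 µL at 37°C for two hours. Apply DNase and RNase T1 before cleanup. Run-off templates would keep the yield advantage, but terminators with trimming give fewer apparent multimers, which show up as late peaks on non-denaturing ion-pair reverse-phase HPLC.

Work out micrograms from A260 × 46.5 × dilution factor × millilitres of sample. Quote only full-length material, especially at 1,200 bp, where shorter duplexes can occur. The advantage has not been checked across kits, so measure each size yourself first.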